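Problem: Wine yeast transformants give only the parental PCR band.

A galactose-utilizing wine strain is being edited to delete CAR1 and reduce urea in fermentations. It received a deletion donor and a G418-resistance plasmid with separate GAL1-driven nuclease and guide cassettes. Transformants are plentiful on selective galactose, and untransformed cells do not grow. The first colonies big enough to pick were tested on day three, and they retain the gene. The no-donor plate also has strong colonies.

Likely cause: Early picking favored cells whose plasmid had recombined between its two GAL1 promoters. These probably remain resistant while losing part of the editing system, so they form large colonies first. Cells with working plasmids are delayed by nuclease production and DNA repair, however benign the deletion. Recombination could also explain the no-donor colonies, so redesigning the guide is premature.

Remedy: Screen the small colonies. Incubate at 30°C until day four or five, and repeat with sparser plating if colonies are crowded. Record the sizes of eight to twelve small, isolated colonies and restreak them. Test with primers flanking the donor arms and sequence clean deletion products. If a fraction p is positive, ln(0.05)/ln(1 − p) colonies, rounded up, gives a 95% chance of a hit in later rounds.

Checks: The size relationship may differ in an industrial strain or another vector, so genotype several large colonies in parallel. After plasmid loss, compare growth with the original wine strain. Continued slow growth suggests a petite or a cost of the edit.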